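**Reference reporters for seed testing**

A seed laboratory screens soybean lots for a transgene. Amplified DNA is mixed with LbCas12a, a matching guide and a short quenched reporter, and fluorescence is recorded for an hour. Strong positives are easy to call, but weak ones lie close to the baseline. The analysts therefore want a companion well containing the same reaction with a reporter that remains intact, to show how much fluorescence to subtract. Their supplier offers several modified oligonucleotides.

Activated LbCas12a can cut strands that resist many other nucleases. Even a reporter with 2′-O-methyl on every sugar, or phosphorothioate at every linkage, gains fluorescence once target is present, although less than plain DNA does. Subtracting such a reference removes part of the true signal and may turn a weakly positive lot into a negative one.

Of these two chemistries and locked nucleic acid (LNA), only LNA at every position gives complete protection. Its rigid sugars may fit the active site poorly, though that explanation is untested. Mixing LNA with DNA is a false economy, as even good mixed designs yield fragments over several hours.

Support for this rule is narrow, and experience differs among laboratories. Verify the fully LNA reference before use:

1. Combine 50 nM LbCas12a, 50 nM guide and 20 nM transgene target at 37 °C, and prepare matching mixtures without target.
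2. Add 200 nM reference or plain DNA reporter to separate wells of each mixture, and record well beyond the usual hour.
3. Compute the fraction cleaved, (F − F0)/(Fmax − F0), where F and F0 are one reporter's signals with and without target, and Fmax comes from an equimolar, fully digested DNA reporter with the same labels. The reference must remain within noise of zero while DNA rises strongly.
4. Repeat with 500 nM reporter, heating timed aliquots at 65 °C for 10 minutes. On a 20 percent polyacrylamide, 8 M urea gel, the full-length band must persist without smaller products.

Test again for crude seed extracts, other Cas enzymes, or longer or folded reporters.

Partial substitution is useful when the aim is to direct a cut. Three LNAs in a 12-nucleotide strand can favor one site. Screen several placements, size the products against an LNA-containing ladder, and sample repeatedly, because the first product may be trimmed further.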